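A mass spectrometrist would naturally assume that the default collision energy breaks most peptides into useful fragments. Yet a peptide carrying more charges than it has basic residues may do best at about half that energy, probably because a loosely held proton makes it fragile. At the default, it looks hard to detect.

Someone assembling genes from RNA sequencing reads might similarly trim the reads gently for every program. This suits Trinity but can cost SOAPdenovo-Trans many genes, probably because leftover errors trouble it more. In both fields, a poor score partly measures the distance between the standard setting and what the candidate needs.

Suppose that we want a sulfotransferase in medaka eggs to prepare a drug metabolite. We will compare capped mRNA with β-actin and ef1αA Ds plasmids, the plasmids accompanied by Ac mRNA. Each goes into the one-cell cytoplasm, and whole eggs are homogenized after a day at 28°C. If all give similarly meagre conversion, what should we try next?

The constructs correspond to the peptides or programs, and the injection site to the energy or trimming. Cytoplasmic delivery is inherited from work on embryos, whereas this homogenate also collects protein made outside them. Abandoning all three constructs could therefore discard one that was merely badly placed. Unlike energy, site needs no sweep, since there is just one alternative to try.

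The analogy cannot say which construct will respond. It is a fact about medaka that ef1αA gives about 3.5 times more reporter activity from yolk injection, while β-actin and mRNA gain little or nothing. Expression in the yolk syncytial layer may be responsible.

Next, then, inject 2–4 nL into the yolk, using 10 ng/µL ef1αA plasmid with 100 ng/µL Ac mRNA. Doubling the plasmid only kills more eggs. Prepare a quarter more eggs, harvest at one day with the yolk included, and check that conversion rises.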